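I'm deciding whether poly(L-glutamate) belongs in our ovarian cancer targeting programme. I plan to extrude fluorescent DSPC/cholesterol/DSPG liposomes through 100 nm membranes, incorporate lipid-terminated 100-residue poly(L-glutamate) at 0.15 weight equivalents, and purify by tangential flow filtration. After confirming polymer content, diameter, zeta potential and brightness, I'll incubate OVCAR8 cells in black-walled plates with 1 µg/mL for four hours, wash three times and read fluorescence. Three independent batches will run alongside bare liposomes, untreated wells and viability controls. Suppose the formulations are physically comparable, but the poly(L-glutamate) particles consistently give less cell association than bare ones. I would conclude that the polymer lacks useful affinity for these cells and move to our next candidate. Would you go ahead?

Several ordinary explanations for a lower signal are already covered. Brightness measurements address quenching, size and viability checks address aggregation and cell loss, and filtration should remove most free polymer that could compete for binding. Some lipid-anchored chains might leave during the four hours, but complete shedding should make the particles resemble bare liposomes rather than consistently underperform them.

What the cell meets when a particle arrives matters more. Each chain is tethered at one end, and its charges push it away from both its neighbours and the anionic DSPG surface. As a rough estimate, your loading puts chains 6 to 8 nm apart, each up to 35 nm long. The cell therefore approaches a hydrated, mobile, negatively charged fringe. Much like PEG, this can suppress the protein adsorption and membrane contact that give bare liposomes their background association.

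Any affinity of poly(L-glutamate) for these cells probably relies on many weak contacts acting together. End-tethered chains may make too few at once to hold a particle through three washes. The same polymer adsorbed lengthwise onto a cationic layer presents dense patches and short loops, which could bind much more strongly. Polymer content, diameter and zeta potential would not tell you whether the presentation permits binding. Your result would thus count against this grafted formulation while leaving the polymer's usefulness open.

I would run the experiment with one addition before dropping the candidate: a layered comparison in which the same liposomes receive poly(L-arginine) followed by either poly(L-glutamate) or a control polyanion such as polyacrylate, at similar negative zeta potentials. If layered poly(L-glutamate) fails to outperform the bare and control particles, move on. I am fairly confident that the grafted format alone risks a false rejection, though less sure that layering will deliver useful targeting.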